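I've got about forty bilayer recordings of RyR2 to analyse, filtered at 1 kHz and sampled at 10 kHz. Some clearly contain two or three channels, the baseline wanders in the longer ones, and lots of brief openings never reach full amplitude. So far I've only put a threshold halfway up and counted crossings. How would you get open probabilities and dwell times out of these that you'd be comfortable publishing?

Keep the half-amplitude threshold, but add baseline correction and a dead time, and take dwell times only from single-channel records. Clampfit or QuB will do the job.

- Correct drift using stretches where all channels are closed, and exclude unstable sections by fixed criteria. Set the unitary amplitude from long openings.
- Count channels from the maximum stacked level, ideally under strong activation, since low activity can hide extras.
- Calculate Po as the fraction of time open, ideally over at least two minutes per condition. For multiple channels, put thresholds between successive levels and sum each level number times its fractional occupancy to get NPo. Divide by N only when it is known.
- Expect truncated openings, because a 1 kHz filter has a rise time near 0.33 ms and events under about 0.18 ms miss the threshold. Impose a resolution of 0.3 to 0.4 ms on both openings and closures throughout.
- Fit exponential mixtures by maximum likelihood with that cutoff, and display log-binned histograms. Missed closures lengthen apparent openings, so use missed-event correction in QuB or HJCFIT for rate constants.

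Overlay every idealisation on its trace, and check that conclusions survive thresholds of 40% and 60%. If flicker dominates, cross-check Po against mean current divided by unitary current. Treat each bilayer as one replicate, and report filtering, resolution and exclusions.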